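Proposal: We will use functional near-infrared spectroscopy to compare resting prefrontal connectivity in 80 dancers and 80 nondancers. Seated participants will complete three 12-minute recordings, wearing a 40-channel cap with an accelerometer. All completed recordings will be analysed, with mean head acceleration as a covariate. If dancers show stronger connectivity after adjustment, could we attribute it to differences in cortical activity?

Review: The inference rests on one number standing for a whole history of disturbance. When an instrument responds differently to abrupt and gradual disturbances, subjects with equal averages can carry unequal errors, and adjusting for the average leaves that inequality in place.

Here a sharp nod may shift the optical sensors on the scalp, whereas slow swaying may alter blood flow. Dancers could plausibly have their own mixture of these movements. A cortical interpretation might then be mistaken, although I cannot predict the sign of the error.

In fMRI, mean framewise displacement captures only part of head motion. Spikiness, spectrum and autocorrelation form additional reproducible dimensions that can relate to connectivity. Whether this carries over to your instrument needs checking.

Please derive magnitude, skewness, maximum, frequency balance and Hurst persistence from each accelerometer trace, choosing bands suited to your recordings. Average across recordings, standardize, extract principal components, and confirm that the loadings agree in split halves. Compare the groups on these components and adjust for several. Five is the starting point in fMRI, but set your own number by adding components until a permutation test no longer detects prediction of residual connectivity. Only then describe the difference as robust to measured motion.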